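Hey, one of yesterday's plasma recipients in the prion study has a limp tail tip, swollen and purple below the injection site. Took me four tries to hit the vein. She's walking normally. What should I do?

Get the vet or animal welfare officer to see her now. It's most likely a haematoma or leaked plasma from the repeated attempts, but a limp, purple tip may have lost its blood supply, even though she's walking normally. It's far too early for prion disease.

1. Using your usual prion precautions, check the tip's warmth and response to gentle touch. Photograph it and mark the edge of the discolouration.
2. Give her soft bedding in a warm cage, and ask the vet about pain relief. Don't massage, lance, ice or reinject the tail.
3. Recheck every few hours today, then twice daily. Warm, responsive tissue with shrinking swelling usually recovers. A cold, numb or blackening tip may need amputation. Spreading damage, chewing or hunching needs immediate review against your humane endpoints.
4. Record the attempts and possible incomplete dose, and tell the study lead, since this could affect her result. Warn the vet about the inoculum so instruments are handled appropriately.

Four tries can happen with a constricted vein. Next time, warm her for five to ten minutes, use a fresh 27 to 30 gauge needle for each attempt, and start distally. Stop at any resistance or blanching, and hand over after two or three misses, within your protocol's limit.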